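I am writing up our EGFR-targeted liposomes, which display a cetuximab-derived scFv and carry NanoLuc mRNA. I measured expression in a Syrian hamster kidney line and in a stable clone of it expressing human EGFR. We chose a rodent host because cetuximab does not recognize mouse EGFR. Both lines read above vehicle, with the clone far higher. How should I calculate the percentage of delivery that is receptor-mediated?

Most people would subtract the host line from the clone and divide by the clone's signal. That estimates only the share gained by adding human EGFR. Your scFv may also bind the hamster receptor, whatever it does in mice, so you could be subtracting real receptor-mediated delivery.

Let each line provide its own background instead. Prepare vehicle wells, liposome wells, and liposome wells containing soluble cetuximab from one hour before dosing onward. Use a dilution series around 80 µg/mL to find saturating inhibition. After normalization and blank correction, your percentage is 100 × (U − B)/U, where U is the reading without competitor and B is the reading with it.

Do this calculation for the host line as well before describing its signal as nonspecific. Any hamster contribution may be only about a hundredth of the clone's signal, yet account for most of the host's. Support for this is slim and does not come from liposomes. Check that isotype antibody fails to compete, compare B with irrelevant-scFv liposomes, and stain the host cells. Proof would require knocking down or deleting hamster EGFR.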